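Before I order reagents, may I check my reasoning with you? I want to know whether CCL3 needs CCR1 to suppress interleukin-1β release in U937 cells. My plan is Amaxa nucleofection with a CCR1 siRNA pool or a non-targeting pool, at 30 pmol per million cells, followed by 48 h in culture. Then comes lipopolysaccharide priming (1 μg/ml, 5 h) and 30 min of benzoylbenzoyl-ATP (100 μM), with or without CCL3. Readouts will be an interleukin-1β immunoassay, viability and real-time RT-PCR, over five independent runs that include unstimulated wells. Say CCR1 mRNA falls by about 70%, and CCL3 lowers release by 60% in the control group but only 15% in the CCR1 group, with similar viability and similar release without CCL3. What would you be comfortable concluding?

Knockdown by siRNA works most simply in robust, dividing cell lines that tolerate delivery, react little to foreign RNA and replace the target protein within the waiting period. U937 cells divide readily and can be nucleofected, but they are monocytic, so the pulse or RNA sensing could plausibly alter their chemokine responses. To explain this result, that disturbance would have to remove three quarters of the CCL3 effect in the CCR1 group alone. The non-targeting group receives the same pulse and RNA dose yet retains 60% inhibition, and both viability and release without CCL3 are matched. A general delivery artefact therefore does not fit.

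The method also relies on protein following mRNA. A 70% fall in transcript does not guarantee an equal loss of surface receptor, but 48 hours allows substantial turnover and dilution by division. Persistent receptor would in any case tend to hide an effect. A sequence-specific off-target action remains possible, although it would have to disable CCL3 signalling while sparing priming and release, which is much less likely than loss of a known CCL3 receptor.

The comfortable conclusion is that CCR1 is needed for the full suppressive effect of CCL3 and probably mediates most of it under these conditions, since knockdown reduces inhibition from 60% to 15%. The remainder could reflect residual CCR1 or another receptor such as CCR5, so exclusive dependence is not shown. The plan is sound to order as written, and a CCR1 antagonist or an independent siRNA would provide useful confirmation.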